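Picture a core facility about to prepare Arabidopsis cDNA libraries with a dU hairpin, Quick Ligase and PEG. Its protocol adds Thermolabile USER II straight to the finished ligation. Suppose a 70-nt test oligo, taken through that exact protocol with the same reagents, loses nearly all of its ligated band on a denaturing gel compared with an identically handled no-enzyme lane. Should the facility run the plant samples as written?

Yes, it should. You may remember that in a Quick Ligase/PEG reaction heated to 95°C and diluted twofold, USER II cuts only about a tenth of ligated product, while free adapter in fresh buffer cuts almost completely. That calls for column purification followed by digestion in CutSmart. But notice which band disappears here. It is the ligated product itself, in the facility's own workflow, against a matched control. Direct addition is working, and a column would only cost time and material. Add the enzyme as written and continue to PCR.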